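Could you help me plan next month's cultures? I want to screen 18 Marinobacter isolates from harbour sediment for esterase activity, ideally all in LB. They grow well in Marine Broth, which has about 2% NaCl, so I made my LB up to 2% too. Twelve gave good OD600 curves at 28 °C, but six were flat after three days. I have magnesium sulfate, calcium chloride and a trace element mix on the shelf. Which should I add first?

Try more NaCl before any of those. Matching Marine Broth's NaCl leaves out its other salts, and a strain's salt requirement can shift with the base medium. In Halomonas, going to 8% can be expected to recover most low-salt failures in LB. That may not carry over to Marinobacter, so check it directly.

Prepare 10 g tryptone and 5 g yeast extract per litre in two versions, with 80 g and 20 g total NaCl. Inoculate all 18 isolates into both, with Marine Broth alongside to show viability. Stay at 28 °C and give frozen stocks 14 days.

From each preculture that grows, start replicates in the same medium at OD600 0.05, using a separate blank for each recipe. Read to stationary phase. Choose the salt level from both maximum OD600 and growth rate, which is the slope of ln(OD600) over at least two hours of exponential growth. Subculture any recovered isolate to confirm it.

Leave isolates that fail at both levels in Marine Broth. Try your supplements on those, and call a component required only if it restores growth.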